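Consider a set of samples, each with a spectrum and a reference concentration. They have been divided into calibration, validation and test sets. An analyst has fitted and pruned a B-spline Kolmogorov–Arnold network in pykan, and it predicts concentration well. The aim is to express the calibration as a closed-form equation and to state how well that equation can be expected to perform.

The equation's predictions arise in stages. Reference values y train a network with predictions n. Each spline is then replaced by a selected elementary function, giving predictions e. Hence

e − y = (n − y) + (e − n).

A reproducible network fixes only the first term. The second depends on discrete selections and fitted constants, which seem able to amplify floating-point differences. It can be negligible in one run and ruinous in an identical one.

To measure it, divide its sum of squares by the network's own variation and subtract from one:

F = 1 − Σ(e − n)²/Σ(n − mean(n))².

This fidelity equals one for a perfect copy and zero for a copy no better than the network's mean.

To reduce the copying error, refresh pykan's cached activations with the entire calibration set just before conversion. Then jointly refit the constants for about 200 steps without sparsity regularisation. Neither measure guarantees success.

Now consider its spread. A single conversion per seed changes both terms together. Isolating the second requires holding the first constant, which means replicating within seeds. Therefore, take about ten seeds and perform about six identical runs for at least three, including the worst and the one to be published. Use both a continuing process and fresh ones, confirm that the network is unchanged, and store every equation immediately.

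On validation samples, record F, term count and the accuracies of network and printed equation. Treat F below roughly 0.5 as a failure and reject that equation. This threshold is weakly supported, so compare it with your own results. Since F contains no y, accuracy needs its own check.

Fix the choice before testing. State coefficients, seed and test score, with separate within-seed and between-seed medians, ranges and failure counts.

Finally, the second term vanishes, apart from rounding, if the network is already a formula. So also train with Chebyshev, power or Gaussian radial edges, selected by cross-validation and seeded before initialisation. Rescale inputs to [−1, 1] by training ranges, clipping and flagging values outside.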